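An HIV researcher would assume that waiting a week gives a cleaner count of integrated reporter virus, since unintegrated DNA fades. I read that integrated copies also decline in dividing primary T cells, probably because cells expressing them are outgrown. What I take from this is that a late measurement includes everything that growth has done to the population meanwhile.

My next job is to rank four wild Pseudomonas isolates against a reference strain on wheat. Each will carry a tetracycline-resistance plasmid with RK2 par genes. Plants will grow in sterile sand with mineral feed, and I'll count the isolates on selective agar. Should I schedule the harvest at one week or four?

I too would be waiting while cells divide with a passenger they don't need, and any that lose it leave descendants I can't see. My plasmid stands in for the viral DNA, and four weeks for the late sample. An unstable isolate could slide down my ranking while colonising well. My cells could shed the marker outright, so an early harvest isn't automatically safe.

Some wild Rhizobium isolates readily lose par-stabilised plasmids, which makes me suspect, without knowing, that my pseudomonads might. I'll first grow each for 20 generations without antibiotic, plate nonselectively, and patch 100 colonies onto tetracycline. I'll do the same from singly inoculated wheat at both dates. Selective counts will do wherever retention on roots is near 100%. Elsewhere, I'll allow time to identify sensitive colonies by strain-specific PCR before ranking anything.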